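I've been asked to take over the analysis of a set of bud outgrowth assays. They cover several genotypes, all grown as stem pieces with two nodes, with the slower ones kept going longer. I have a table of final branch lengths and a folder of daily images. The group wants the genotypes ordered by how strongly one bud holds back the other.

Two branches can reach the same size without ever growing at the same time. If the winner quits and the loser then makes up the distance, longer length divided by total length, the relative growth index, ends near 0.5. I would rank a strongly competing genotype as weak. I can't dismiss that as a few odd explants, since it can be a genotype's regular behavior. The extended assays worry me most, but quick lines need checking too.

So the images come first. I'll extract both lengths for every day and draw each explant's route on top-versus-bottom axes. I want counts per genotype of diagonal routes (concurrent growth), routes along an edge (dominance), and routes that turn from an edge toward the diagonal (succession). For the last kind, I'll check whether the second bud's start coincides with the first one's slowdown.

Then I'll compute the index for explants with an active bud, noting their share. Without handovers, I can rank by final values. With them, I'll present the index over time beside the pattern counts.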